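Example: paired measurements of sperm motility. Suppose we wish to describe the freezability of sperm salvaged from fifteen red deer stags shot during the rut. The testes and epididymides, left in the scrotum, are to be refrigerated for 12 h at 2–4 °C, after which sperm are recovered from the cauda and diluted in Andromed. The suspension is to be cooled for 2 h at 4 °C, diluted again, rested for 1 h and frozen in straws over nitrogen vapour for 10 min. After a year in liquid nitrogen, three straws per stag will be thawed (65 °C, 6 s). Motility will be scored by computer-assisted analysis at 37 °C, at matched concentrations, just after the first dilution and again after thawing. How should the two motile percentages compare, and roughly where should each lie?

The paired readings measure freezing damage only if other differences between them are small. Both use the same stag, extender, concentration and analysis temperature, so the main questions concern the history of the cells.

The 12 h of refrigeration precedes both readings, but its effect need not cancel, since latent chilling injury could appear only after thawing. To alter the picture, it would have to weaken a large share of the sperm. That is unlikely. The cauda is a storage organ, the scrotum slows cooling, and ruminant epididymal sperm tolerate refrigeration within the organ for a day or more. Stags in the rut should also supply abundant mature cells. A loss of a few percentage points is plausible, but a collapse is not.

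A second difference is that caudal sperm are quiescent until diluted, whereas thawed sperm have already spent hours in extender. Incomplete activation at the first reading would understate initial motility and flatter freezability. However, dilution and warming to 37 °C activate mature sperm within minutes, and a large fraction would have to remain dormant to conceal the usual freezing loss. The same brief warming before each reading is sufficient.

The thaw at 65 °C might also damage only the second sample, but in 6 s most of the heat goes into warming and melting the frozen contents. With accurate timing this is an ordinary rapid thaw. The year in liquid nitrogen adds negligible damage.

Motility should therefore be clearly lower after thawing, in essentially every stag. Rough expectations are 70–90% motile after the first dilution and 40–60% after thawing, so that about half to three quarters of the initial motility is retained. The paired difference fairly describes freezability under this protocol, including cooling and equilibration.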